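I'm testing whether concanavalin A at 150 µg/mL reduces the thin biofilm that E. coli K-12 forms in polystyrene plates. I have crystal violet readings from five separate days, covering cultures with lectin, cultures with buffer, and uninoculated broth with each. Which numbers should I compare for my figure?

Compare lectin cultures with buffer cultures, subtracting uninoculated broth with buffer from both, and test the five daily differences. Show the two uninoculated groups alongside them as an interference control.

Do not subtract the lectin-only wells from the lectin cultures. Protein can stain a sterile well more heavily than a well containing bacteria, so that correction can produce apparent inhibition or even negative biofilm. Plot the raw readings first to look for this. If the two culture groups read alike, report no detectable change in staining, however purple the lectin-only wells are.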